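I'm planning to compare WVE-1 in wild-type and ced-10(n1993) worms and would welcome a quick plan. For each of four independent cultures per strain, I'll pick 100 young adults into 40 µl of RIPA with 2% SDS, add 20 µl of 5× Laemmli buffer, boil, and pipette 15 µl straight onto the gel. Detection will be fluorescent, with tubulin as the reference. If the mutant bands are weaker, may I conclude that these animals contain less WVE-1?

Yes, your design measures that directly. WVE-1 comparisons go wrong when a detergent-free homogenate is cleared before loading, because genotypes leave different shares of the protein in the discarded pellet. You are boiling whole animals in SDS and loading them without a spin, so nothing is discarded and no pellet check is needed.

Carry on as you have described.

1. Pick adults of the same age from both strains, and carry over as little liquid and bacteria as you can.
2. Boil every tube for the same time, mix, and load the strains next to each other.
3. Use a short dilution series of wild-type lysate to keep WVE-1 and tubulin within the linear range.
4. Subtract background, divide each WVE-1 signal by its tubulin signal, and calculate the mutant-to-wild-type ratio for each pair of cultures.

Summarize the four ratios with their mean and confidence interval. If the mutant is consistently lower, report that ced-10(n1993) adults contain less WVE-1.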